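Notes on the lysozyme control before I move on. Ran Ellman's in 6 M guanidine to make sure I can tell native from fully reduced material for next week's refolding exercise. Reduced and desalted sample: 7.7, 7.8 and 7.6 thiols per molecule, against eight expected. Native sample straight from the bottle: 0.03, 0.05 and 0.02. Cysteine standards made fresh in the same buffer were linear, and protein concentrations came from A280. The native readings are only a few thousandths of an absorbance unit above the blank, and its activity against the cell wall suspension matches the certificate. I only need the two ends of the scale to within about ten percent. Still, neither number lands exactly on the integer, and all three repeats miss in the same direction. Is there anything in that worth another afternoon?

No, the control has passed. The reduced sample averages 7.7 thiols per molecule, about 4% below eight and comfortably inside my ten percent. The native sample averages 0.03, which is effectively zero, and its activity agrees with that.

Missing in the same direction is expected. The repeats share a standard curve and an extinction coefficient, so any small error in those shifts all three together, and slight reoxidation after desalting can only lower the count. At the native end, a few thousandths of an absorbance unit is within an ordinary blank mismatch. Explaining either offset wouldn't change how I read the refolding results.

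For next week, I'll keep the same method and three habits:

1. I'll make the reduced material fresh and keep it cold and acidic until use, since thiols reoxidize readily at pH 8.
2. I'll acid-quench each time point and desalt it before Ellman's, because DTT or reduced glutathione from the refolding mix would swamp the protein signal.
3. I'll measure activity alongside thiols, since scrambled disulfides also read as zero.

I'm recording 7.7 and 0.03 as the two ends of the scale and moving on.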